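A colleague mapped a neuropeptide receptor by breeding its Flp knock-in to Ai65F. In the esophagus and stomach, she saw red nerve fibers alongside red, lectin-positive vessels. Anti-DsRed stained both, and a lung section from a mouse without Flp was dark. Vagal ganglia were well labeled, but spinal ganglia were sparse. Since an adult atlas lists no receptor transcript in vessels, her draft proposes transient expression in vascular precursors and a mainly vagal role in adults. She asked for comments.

The usual reasoning is that label without adult transcript records developmental expression, but reporter activity without Flp gives the same picture. Ai65F can produce tdTomato by itself in vessels of the gut, trachea and bladder. The antibody only confirms that the protein is present, and the lung can be clean while those organs are labeled.

She should regard the vessels as probable background and image esophagus, stomach and ganglia from reporter-only mice, with the same copy number, staining and exposure. Nerves and vessels need separate comparisons. Any labeling found in both genotypes comes off the map, and a vascular claim would then need independent support, such as in situ hybridization. This background is not widely documented, so clean matched vessels would justify pursuing a driver-dependent explanation.

The mainly vagal role is also premature. In each ganglion type, she should divide the number of red, transcript-positive neurons by all transcript-positive neurons. If that fraction is low in spinal ganglia, their sparse labeling understates expression.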